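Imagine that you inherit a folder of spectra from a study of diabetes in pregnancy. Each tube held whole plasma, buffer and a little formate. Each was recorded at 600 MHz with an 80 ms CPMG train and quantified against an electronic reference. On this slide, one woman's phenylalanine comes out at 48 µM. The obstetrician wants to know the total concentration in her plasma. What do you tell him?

Look at the peak's width before answering. Molecules hopping rapidly on and off protein lose CPMG signal, and their lines broaden in step with that loss.

Suppose her fitted line is 1.9 Hz wide at half height, against 1.1 Hz in a matched protein-free standard. Formate, which doesn't bind, is 0.2 Hz wider than in the standard, so that much is shimming. Binding accounts for the remaining 0.6 Hz. At these settings, we multiply by one plus 0.567 times that excess, giving an estimated 64 µM. Repeat this for every metabolite in every woman.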